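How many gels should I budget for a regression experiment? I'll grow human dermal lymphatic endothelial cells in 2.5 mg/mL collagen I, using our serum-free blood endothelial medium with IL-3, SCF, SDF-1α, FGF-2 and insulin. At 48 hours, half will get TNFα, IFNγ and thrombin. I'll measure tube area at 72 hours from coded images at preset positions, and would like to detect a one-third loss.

Biased choice of fields is what most reviewers would query, but your preset positions and coding deal with it.

Before counting gels, notice that your baseline depends on conditions carried over from a different subject. Such conditions can sit far from what the new subject needs, depressing its performance before any treatment begins. In photochemistry, deazaflavin looks a poorer catalyst than it is when run in the DMSO-rich solvent chosen for its competitors, because it degrades faster there.

Your medium is the counterpart of that solvent. Untreated gels would have few tubes to lose, so you could underestimate regression or miss it, however many replicates you ran.

With only those five factors, these cells chiefly form cords that seem to break down unprovoked. Put 10 µM each of forskolin, SB239063 and tubacin, along with 100 µM IBMX, into the feed given straight after polymerization. Open, branched networks then develop over 48–72 hours. Keep all factors and drugs in the 48-hour change. The drugs may mask some stimuli, but your combination overcomes them at 10 ng/mL TNFα, 10 ng/mL IFNγ and 1 µg/mL thrombin. Run a few independent pilot cultures this way, confirm lumens in cross-section, and calculate your replicate number from their variation in tube area.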